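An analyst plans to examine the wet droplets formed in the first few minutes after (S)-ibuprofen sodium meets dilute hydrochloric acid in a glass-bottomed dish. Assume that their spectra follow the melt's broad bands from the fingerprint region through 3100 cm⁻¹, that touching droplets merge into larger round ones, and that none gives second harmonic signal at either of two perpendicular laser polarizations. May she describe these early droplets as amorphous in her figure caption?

The answer follows from how each signal arises. Molecules in a liquid occupy many local environments, which broadens their Raman bands. A crystal can coincide with the melt at one band, and a round particle can enclose crystals, so an assignment is unsafe when it rests on those two clues alone. Here the agreement extends over the whole spectrum, including the C–H region, where this drug's crystalline precipitate and crystal-bearing spheres both depart from the melt.

Next, two particles can merge and become round again only if their material flows. Coalescence thus supplies evidence of a liquid that a still picture cannot.

Finally, second harmonic generation comes from crystals without a center of symmetry. A single enantiomer cannot form a centrosymmetric crystal, so the test suits (S)-ibuprofen. An unfavorably oriented crystal can look dark, and changing the polarization addresses that possibility.

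Spectrum, flow and a suitable test of order all agree, and the caption concerns only the stage examined. She should go ahead and describe the early droplets in hydrochloric acid as amorphous.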